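An ingredient present in great excess can steer a process that it was added only to support. The solvent DMSO is an example. The RNA-cutting enzyme RNase P tolerates plenty with a simplified substrate in high salt, but little with a more natural substrate in low salt, possibly because the RNA is then less securely folded. Tolerance in a robust system says little about a delicate one.

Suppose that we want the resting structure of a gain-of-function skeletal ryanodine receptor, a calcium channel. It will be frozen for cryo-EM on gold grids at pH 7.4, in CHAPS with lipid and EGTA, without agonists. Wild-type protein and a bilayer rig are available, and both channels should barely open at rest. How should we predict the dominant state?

Here the abundant helper is the detergent CHAPS, and the delicate system is the mutant, with its weakened closed state. DMSO inhibits, but this preparation happens to favour opening, probably through the detergent. A prediction from resting recordings could therefore name the wrong majority.

A sensitized receptor can be mostly open in CHAPS and lipid without any agonist, while wild type stays closed. Not every mutant does this, so compare both proteins in bilayers under mild stimulation, with 2 mM ATP at 40 nM free calcium. If the mutant opens much more, plan for a possible open majority. Interpret its class fractions only against wild type prepared with identical detergent, buffer, grid support and processing.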